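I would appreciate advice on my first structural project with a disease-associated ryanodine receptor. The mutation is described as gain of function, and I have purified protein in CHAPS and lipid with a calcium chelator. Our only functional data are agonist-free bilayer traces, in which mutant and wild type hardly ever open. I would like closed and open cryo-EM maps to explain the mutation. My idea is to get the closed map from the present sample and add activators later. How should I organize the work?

Allow for your present sample being mostly open already. CHAPS with lipid can act as an activator, and a mutation that loosens closed-state contacts may let it open a channel that is silent in bilayers. Added lipid does not guarantee native gating. The first two steps below matter most.

1. Repeat the recordings with a gentle stimulus, such as 2 mM ATP at 40 nM free calcium. Your existing traces cannot separate two channels that are both near zero. If the mutant now opens far more than wild type, plan for a possible open majority on the grid.

2. Make a wild-type sample with the same detergent, buffer, support and processing. Mutant fractions are interpretable only beside this control. Even if it stays closed, the preparation may still favor opening.

3. Classify a small dataset from each. Label states by inner helix positions and gate radius, because an open pore can sit beneath an intermediate cytosolic shell.

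4. Size the full collection as N/(p × f) micrographs. Here N is your particle target, p is the usable yield per micrograph, and f is the share of the rarest state you want. A closed share of one tenth means ten times the images your current plan needs. Add more in case the mutant resolves poorly.

5. If a state is missing, try calcium-free calmodulin on both proteins. It may shift them in different directions, and a usable closed class is not assured. Nanodiscs bring their own difficulties, since they can cause preferred orientation and the fluorinated detergents that relieve it also affect gating.

6. Compare genotypes within each state to separate mutation effects from gating movements. The minority closed class may show the largest differences.

7. Confirm that open fractions follow the order of stimulated activity, without presenting them as physiological open probabilities.

The basis for this advice is one mutation, and detergent has not been isolated as the cause. Let your pilot decide the final booking.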